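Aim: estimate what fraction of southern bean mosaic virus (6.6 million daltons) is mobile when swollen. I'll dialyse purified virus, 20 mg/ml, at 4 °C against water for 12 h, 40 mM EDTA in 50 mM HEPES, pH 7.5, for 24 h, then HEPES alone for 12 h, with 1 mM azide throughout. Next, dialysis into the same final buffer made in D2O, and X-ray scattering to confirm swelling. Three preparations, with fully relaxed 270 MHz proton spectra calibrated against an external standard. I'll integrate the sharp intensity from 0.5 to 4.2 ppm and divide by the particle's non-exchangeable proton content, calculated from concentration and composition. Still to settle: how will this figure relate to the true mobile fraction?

Sharp intensity measures viral mobility only if the protons belong to the particle. Small contaminants and breakdown products would give sharp lines, but days of dialysis should largely remove them, along with the EDTA. HEPES, however, stays at 50 mM, and making it up in D2O leaves its carbon-bound protons intact. All 16 resonate between roughly 2.8 and 3.9 ppm, inside my window.

That is 0.8 M of sharp buffer protons. The virus, at roughly 0.05 mol of non-exchangeable protons per gram, supplies about 1 M in total. A completely rigid particle would therefore appear roughly 80% mobile, and one that was 10% mobile would read about 90%. All three preparations would agree, and neither the external standard nor the scattering would expose the error.

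Subtracting a dialysate spectrum would leave a small difference between large signals. It is better to exchange into phosphate in D2O at matched pD and ionic strength, reconfirm swelling, and run the last dialysate as a blank.

As planned, the figure will grossly overestimate the mobile fraction, by roughly 80 percentage points.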